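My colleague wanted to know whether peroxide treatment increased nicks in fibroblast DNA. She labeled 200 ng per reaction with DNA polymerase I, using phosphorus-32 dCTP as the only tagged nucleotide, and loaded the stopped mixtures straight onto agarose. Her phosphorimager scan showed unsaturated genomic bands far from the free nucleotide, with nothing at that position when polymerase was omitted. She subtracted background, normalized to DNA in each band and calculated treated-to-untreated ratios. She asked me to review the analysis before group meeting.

A hasty review would wrongly mark her intensities as inflated and send her back to purify every reaction. That concern belongs to fluorescent dUTP labeling. CF680R-dUTP, and some batches of Atto680-dUTP, contain fluorescent impurities that migrate with genomic DNA on agarose. They brighten even a well-separated band and compress fold changes, which is why such reactions go through a P30 gel-filtration spin column before loading.

Her label, however, is phosphorus-32. No dye-dUTP stock entered the tubes, and the phosphor screen records radioactive decay, so that source of false signal is absent. The empty genomic position in her no-polymerase lane also shows that the gel separated unincorporated label adequately.

Direct loading was appropriate, and her calculation stands. For each lane, she should keep using band intensity minus background, divided by DNA mass, and then divide the treated value by the untreated one. She can present this as relative nick labeling. An absolute count would require DNA of known nick density, since polymerase can add several labeled nucleotides at each break.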